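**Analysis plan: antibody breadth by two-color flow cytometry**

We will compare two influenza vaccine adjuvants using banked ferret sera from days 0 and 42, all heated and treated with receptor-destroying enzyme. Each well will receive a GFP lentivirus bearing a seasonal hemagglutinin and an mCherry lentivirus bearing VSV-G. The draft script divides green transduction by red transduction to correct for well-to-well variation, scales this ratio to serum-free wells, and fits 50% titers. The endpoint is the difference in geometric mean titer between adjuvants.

The denominator is a VSV-G virus sitting in ferret serum, which can inhibit it even after heat and enzyme treatment. Apparent target infectivity equals true infectivity divided by the standard's surviving fraction. If half the red signal were lost, a true 30% would read as 60%, and titers would be underestimated. We will therefore proceed as follows.

1. Before the main run, we will pilot mCherry standards bearing VSV-G and RdPro, a modified RD114 envelope and our preferred candidate. Several sera from each day will be tested at every dilution under final assay conditions.
2. Each color will be analyzed separately as 100 × (signal with serum − background) / (signal without serum − background), since a ratio conceals a falling standard.
3. A standard will qualify if it remains near 100%, within serum-free replicate scatter, with no concentration trend. RdPro must also pass, because support for it is limited.
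4. If neither qualifies, we will exclude cytotoxicity and general inhibition, normalize GFP to serum-free wells, and judge specificity from paired day 0 samples.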